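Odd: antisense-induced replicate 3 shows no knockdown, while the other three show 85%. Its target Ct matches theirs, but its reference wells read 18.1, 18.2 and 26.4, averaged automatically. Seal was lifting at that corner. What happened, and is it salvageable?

The 26.4 well almost certainly failed through evaporation under the lifting seal, and the replicate should be salvageable. Including that well pulls the reference mean from 18.15 to 20.9. The software therefore thinks you loaded much less cDNA and inflates relative target expression by 2.75 cycles, or about 6.7-fold. Multiply the 15% remaining in your other replicates by 6.7 and you get about 100%, which accounts for the whole discrepancy.

Exclude that well and recalculate using 18.15. Provided the other samples' reference Cts are also around 18, replicate 3 should land near 85% knockdown. Two agreeing technical wells are enough to keep it as a biological replicate.

If you still have the plate, look for reduced volume in that well, and inspect its raw amplification and melt curves. Check its neighbours too, as they may have smaller shifts. Keep the original data and record the exclusion, citing the seal failure and the eight-cycle deviation. If the neighbours look affected, rerun replicate 3's cDNA for both target and reference, alongside a control sample and one good replicate. You don't need a new culture or extraction.

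Next time, press the seal down with an applicator, especially around the edges, spin the plate and avoid the corners if you have room. Flagging any triplicate that spans more than about 0.5 cycles will catch this before it gets averaged.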